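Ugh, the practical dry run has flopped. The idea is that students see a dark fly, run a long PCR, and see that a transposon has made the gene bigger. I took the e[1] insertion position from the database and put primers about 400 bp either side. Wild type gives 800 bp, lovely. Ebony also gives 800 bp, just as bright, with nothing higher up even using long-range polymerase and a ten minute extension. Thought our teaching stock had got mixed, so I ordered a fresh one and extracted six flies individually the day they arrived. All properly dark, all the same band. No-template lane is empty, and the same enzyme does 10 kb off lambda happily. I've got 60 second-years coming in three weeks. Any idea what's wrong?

My best bet is that these flies have no insertion between your primers. The annotated exon 2 transposon is an unreliable target in e[1], which can be properly dark yet give a wild-type-sized product there. An insertion too big to amplify would give no band in homozygotes, and a bright 800 bp band from six fresh flies with a clean blank argues against mixed stock or contamination.

This may not hold for every stock, so sequence the band from both strains this week. If it isn't ebony, redesign the primers. If it is uninterrupted ebony and your coordinates are right (genome release, transcript versus genomic), drop e[1] for this class, as finding its lesion could take too long.

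Order replacement primers and flies now. To keep the dark flies, use e[11], whose roughly 500 bp deletion shows by ordinary PCR, so the lesson becomes a gene getting smaller. Locate the deletion in your stock with overlapping PCRs, sequence the shortened product, and test flanking primers giving, say, 900 bp in wild type and 400 bp in mutants.

To keep the transposon, use white[1], which has a Doc element of roughly 5 kb near the start of white. Check the allele, since w[1118] is a deletion, and test flanking primers on column-purified DNA. For 60 students, once that insertion is confirmed, a three-primer assay with short products of different sizes will be more forgiving than long PCR, especially on crude preps.

Whichever you choose, keep tested DNA and finished products as spares.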